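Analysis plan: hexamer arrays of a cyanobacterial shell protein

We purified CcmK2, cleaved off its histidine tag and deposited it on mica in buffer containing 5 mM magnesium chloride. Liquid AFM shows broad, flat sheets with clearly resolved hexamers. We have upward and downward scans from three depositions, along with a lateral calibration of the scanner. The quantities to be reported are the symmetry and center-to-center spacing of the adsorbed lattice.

The existing preparation is suitable. Direct adhesion to mica can flatten a weakly associated sheet, so a study of three-dimensional shape would call for keeping the tag as a flexible tether in mildly acidic buffer. Both of our endpoints concern packing within the adsorbed layer. Flat sheets serve that purpose well, whereas curved patches may be too poorly resolved to show subunits. We will therefore analyze the images in hand.

1. We will level each scan, apply the lateral calibration and select single domains away from edges and defects.

2. We will compute a two-dimensional Fourier transform of each region and check for six first-order peaks at equal radius, 60 degrees apart.

3. For hexagonal domains, we will calculate spacing as 2/(√3 × q), where q is the peak radius in cycles per nanometer.

4. We will compare upward and downward scans to detect drift. Frames taken minutes apart will be analyzed separately because patches remodel.

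We will report the symmetry, the mean spacing and the variation among depositions.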